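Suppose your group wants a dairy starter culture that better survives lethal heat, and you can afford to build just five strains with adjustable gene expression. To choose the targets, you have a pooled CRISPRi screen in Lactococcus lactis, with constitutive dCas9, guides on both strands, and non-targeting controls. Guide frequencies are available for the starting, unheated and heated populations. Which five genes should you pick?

Before shortlisting anything, score essential genes that lost their coding-strand guides using their template-strand guides alone. Those mild knockdowns resemble the strains you want to build, and a ranking based on strong guides omits them. Average log2(heated/unheated) per gene, then compare each functional class with the controls. Ribosomal genes respond even to slight repression, so look for them to rise together. If they do, give them places among your five. For heat, protection is only a prediction, and slow growth can mimic it, so count surviving colonies before committing.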